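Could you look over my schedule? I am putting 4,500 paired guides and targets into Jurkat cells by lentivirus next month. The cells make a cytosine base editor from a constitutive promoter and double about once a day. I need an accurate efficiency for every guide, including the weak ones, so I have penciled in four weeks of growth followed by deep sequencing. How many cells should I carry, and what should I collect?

The edited fraction of a culture reflects which cells have multiplied as well as which were edited. If the editor slows growth, less active cells gain ground however many you carry. By week four, you could have less signal and poorer reproducibility than in week two.

Run two independent infections of about 3.6 million infected cells each, or 800 per construct. Make days 10, 14 and 17 your main collections. That timing is only established in one line, so bracket it with days 3, 6, 21 and 27.

For guides with at least 100 reads throughout, follow mean C-to-T conversion at positions 4–8, along with correlations between replicates and days. Keep the consecutive harvests that sit near the peak and agree, stopping when either editing or agreement slips.

Pool their edited and total counts by guide and position within each infection, which also gives weak guides more reads. Merge infections after checking correlation and mean squared differences. To allow for recombination, measure guide-target pairing early and report edited reads / (total reads × correctly paired fraction).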